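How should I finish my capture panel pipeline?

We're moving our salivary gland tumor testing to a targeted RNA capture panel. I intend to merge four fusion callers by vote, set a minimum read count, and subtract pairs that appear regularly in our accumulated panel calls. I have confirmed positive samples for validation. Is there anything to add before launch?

Yes, add a list of known pathogenic pairs that escape filtering given two or more callers. Your subtraction can erase a true fusion even when callers agree. The evidence is one pair in synthetic control material, so test your panel.

Put your positives through with filters disabled, enabled, and enabled with the list, since anything unlisted stays vulnerable. Look up each dropout's past frequency and reads to see what cut it. With four callers, compare vote thresholds on those samples too. Launch only with the list active.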